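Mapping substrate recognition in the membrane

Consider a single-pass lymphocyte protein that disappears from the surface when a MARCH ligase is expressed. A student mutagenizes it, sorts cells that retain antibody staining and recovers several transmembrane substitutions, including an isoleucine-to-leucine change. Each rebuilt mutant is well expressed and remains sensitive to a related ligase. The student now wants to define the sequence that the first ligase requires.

These controls show that the mutants are usable substrates, but they cannot establish a requirement. A helix may need only to permit downregulation, and even a mild substitution can spoil that. The same change can be harmless in a different helix background.

The informative experiment removes the native sequence all at once. Build a variant whose hydrophobic segment is entirely valine, with unchanged length, boundary anchors, juxtamembrane regions and cytoplasmic lysines. Verify comparable surface expression, since a construct that cannot assemble or traffic tells you nothing about recognition.

Record geometric mean staining with ligase (P), without it (M) and in cells lacking the substrate (B). Compare susceptibility, 1 − (log P − log B)/(log M − log B), with that of wild type and a resistant tail truncation.

A susceptible replacement shows that the replaced side chains are dispensable and points to interference in the original mutants. Native valines need a second scaffold, such as polyleucine. A resistant replacement supports a sequence requirement, especially if the related ligase still removes it. Neither outcome demonstrates direct contact.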